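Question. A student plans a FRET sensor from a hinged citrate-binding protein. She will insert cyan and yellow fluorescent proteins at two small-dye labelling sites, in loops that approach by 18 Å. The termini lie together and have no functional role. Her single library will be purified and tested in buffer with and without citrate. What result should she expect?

Model answer. Poor citrate uptake is the obvious worry, but purified proteins have no membrane between them and the ligand.

More important is that one label is being exchanged for a very different one beside moving parts. A label can create or block contacts, so behaviour need not survive the exchange. Inactive Parkin, an enzyme, accumulates poorly on damaged mitochondria with a small tag but visibly with a dimerising one, probably through firmer collective binding. Here the likely effect is obstruction: two inserted domains may spoil folding or closure. She should suspect that few clones will respond, which would not show that the protein is unsuitable.

Her better prospect is the termini. On the one scaffold compared, adjacent ends are more productive than mobile loops, and they probably signal by turning the fluorophores. She should put a donor and an acceptor on the ends of the intact protein, crossing five native or circularly permuted versions of each. Reproducible, opposite changes in the two peaks would identify candidates, whether FRET rises or falls.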